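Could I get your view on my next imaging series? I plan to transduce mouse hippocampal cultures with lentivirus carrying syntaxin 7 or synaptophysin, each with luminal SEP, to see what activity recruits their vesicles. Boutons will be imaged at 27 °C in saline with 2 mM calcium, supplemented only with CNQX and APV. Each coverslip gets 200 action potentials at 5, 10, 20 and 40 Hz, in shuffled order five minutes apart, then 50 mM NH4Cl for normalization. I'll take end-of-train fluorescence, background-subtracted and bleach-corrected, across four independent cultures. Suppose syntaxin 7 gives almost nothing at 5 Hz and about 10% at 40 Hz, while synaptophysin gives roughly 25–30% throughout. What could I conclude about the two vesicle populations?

End-of-train SEP fluorescence reports exocytosis minus retrieval and re-acidification. The 5 Hz train lasts 40 seconds and the 40 Hz train only five, so quenching could conceal slow release. With a typical signal lifetime of roughly 15 to 20 seconds, equal release would turn 10% at 40 Hz into roughly 4 to 5% at 5 Hz, still well above nothing. Hiding it would require a lifetime of about four seconds or less, meaning almost immediate retrieval. Synaptophysin shows no such loss of signal, so this would have to be an unusual property of syntaxin 7. It is the less likely explanation, and would appear as a very rapid decay after 40 Hz.

NH4Cl also reveals syntaxin 7 in endosomes that never fuse. This lowers its percentages at every frequency equally, so it cannot create the frequency dependence.

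The likeliest conclusion is that syntaxin 7 marks a vesicle subset preferentially recruited by high-frequency activity, whereas synaptophysin vesicles are recruited across the range. The percentages are net surface signals and do not give pool sizes or prove wholly separate populations. Check the post-train decay, and add bafilomycin before claiming that no fusion occurs at 5 Hz.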